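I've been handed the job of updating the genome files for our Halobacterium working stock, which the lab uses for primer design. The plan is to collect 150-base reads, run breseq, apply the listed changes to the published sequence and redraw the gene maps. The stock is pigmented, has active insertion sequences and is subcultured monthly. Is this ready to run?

I'd be treating a list of differences as a complete description, though it comes from reads shorter than the genome's repeats. An extra copy of a repeat can drop out of such a list, because its reads have somewhere else to align.

That is probably how breseq comes to show some element insertions as nothing but a doubled target, such as "(8 bp)1→2". I would paste in eight bases where a thousand belong, and people would design experiments around an element they couldn't see.

The plan needs a step before editing. I'll regard duplications of about 8–11 bp as probable insertions, inspect their clipped reads, and amplify across them, allowing extension for several kilobases and comparing each product with the size predicted from the published sequence. Enlarged products get Sanger reads from both ends for identity and orientation. For each confirmed insertion, I'll draw the element between the repeats, and check that the new length equals the old length plus the element plus one target.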